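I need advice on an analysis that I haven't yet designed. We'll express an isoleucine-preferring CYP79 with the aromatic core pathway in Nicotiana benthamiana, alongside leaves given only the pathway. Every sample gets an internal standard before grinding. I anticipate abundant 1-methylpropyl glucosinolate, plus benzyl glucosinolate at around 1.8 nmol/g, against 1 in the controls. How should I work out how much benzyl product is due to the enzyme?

Reply: Uneven recovery would be most people's worry at these levels, but your internal standard corrects for it.

The harder problem is that two sources feed one pool, and you can only observe the first when the second is absent. If the newcomer displaces the resident source, the rise in the total understates what it supplies.

Your resident source is the leaf, whose benzyl background can become undetectable with a highly active CYP79 of other specificity. Competition may be why, but that is untested. Crediting your enzyme with just 0.8 nmol/g could miss over half its production.

Because the background may not persist, give a range. For candidate mean M and no-CYP79 mean B, it runs from max(0, M − B) to M, or 0.8–1.8 nmol/g for your figures. That leaves out sampling error and assumes that the enzyme doesn't raise host production. Even when M equals B, the upper limit is the whole signal. Add leaves with CYP79D2, which doesn't use phenylalanine, at identical strain doses, and print the unsubtracted means for all three treatments with detection limits. State that the range holds for the aromatic pathway, as the aliphatic set may give another profile.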